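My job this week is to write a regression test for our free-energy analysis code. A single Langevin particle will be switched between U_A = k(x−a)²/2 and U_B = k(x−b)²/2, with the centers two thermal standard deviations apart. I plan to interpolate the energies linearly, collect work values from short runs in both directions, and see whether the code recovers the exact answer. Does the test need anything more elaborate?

Short switches make me think of enveloping distribution sampling with a negative smoothness parameter. I would choose it for inserting a molecule into water over a few picoseconds, where it dissipates less than linear coupling. It also helps in certain oscillator and Ising models whose transitions are uneven or sudden.

My two wells share the same k, however. Expanding (1−λ)U_A + λU_B gives a parabola of unchanged stiffness, centered at (1−λ)a + λb, plus a term independent of x. The well simply slides at constant speed, with no cavity to open and no abrupt stage. The enveloping method's advantage does not extend to ordinary harmonic wells of equal stiffness, so it would only give me more code to maintain.

The two partition functions are equal, which makes the exact free-energy difference zero. I can draw starting positions directly from each well's Gaussian distribution, draw thermal velocities, and sum the energy changes at each λ step. I'll keep the linear interpolation and require the Bennett estimate to equal zero within its statistical tolerance.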